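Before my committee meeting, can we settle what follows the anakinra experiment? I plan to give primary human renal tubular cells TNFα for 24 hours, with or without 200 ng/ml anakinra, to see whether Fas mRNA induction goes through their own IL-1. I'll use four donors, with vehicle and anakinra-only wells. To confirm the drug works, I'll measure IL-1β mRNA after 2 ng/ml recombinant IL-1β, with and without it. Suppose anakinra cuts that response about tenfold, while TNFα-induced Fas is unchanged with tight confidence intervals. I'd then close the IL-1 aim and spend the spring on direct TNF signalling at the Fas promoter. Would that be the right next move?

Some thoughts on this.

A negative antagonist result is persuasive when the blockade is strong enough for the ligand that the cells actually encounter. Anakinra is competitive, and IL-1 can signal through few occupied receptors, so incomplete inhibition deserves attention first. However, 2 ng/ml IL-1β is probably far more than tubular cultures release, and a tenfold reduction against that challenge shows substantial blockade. But is it enough for Fas? The control measures a different gene, and its remaining response shows that some signal gets through. Genes sharing a receptor can saturate at very different doses. If Fas reaches its ceiling at a trace of IL-1, even the remnant of a modest autocrine signal could keep it fully induced, with no partial fall.

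Nothing planned would expose this. The marker would drop, the wells with drug alone would look normal, and four donors would agree tightly because all were saturated.

That result should therefore not close the aim. First titrate recombinant IL-1β against Fas mRNA at 24 hours, diluting until induction disappears. Then take a dose that fully induces Fas and covers plausible endogenous exposure, and find a nontoxic anakinra concentration that returns Fas itself to near baseline. Repeat the TNFα experiment at that concentration with this control alongside. Until then, tell the committee that sufficient blockade has not been shown and IL-1 may still contribute.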